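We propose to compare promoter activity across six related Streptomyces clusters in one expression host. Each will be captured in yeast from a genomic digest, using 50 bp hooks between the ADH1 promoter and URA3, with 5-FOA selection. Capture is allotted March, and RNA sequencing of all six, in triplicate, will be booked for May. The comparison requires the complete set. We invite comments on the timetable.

The May booking rests on a step whose targeting sequences have been miniaturized to suit a selectable marker. Compromises of that kind can make a method fail consistently for certain targets, and time allowed for repeats does little against a consistent failure.

Here the marker leaves about 130 bp for both hooks. Some Streptomyces clusters resist repeated attempts with this design, probably because so little homology recombines poorly. The schedule is therefore optimistic, and one missing cluster would spoil the set.

Spend a few more PCRs in February. The size restriction holds only between promoter and gene, so each vector can carry arms of about 1 kb, one on each side of the entire cassette, and still be counter-selected. Take them from within the restriction fragment, in genomic order and orientation. Linearize at a unique site in a short linker between promoter and URA3, so that rejoined vector is lethal on 1 mg/ml 5-FOA and recombinants survive. The evidence is too slight to forecast six successes, so confirm the sequencing date once every clone passes PCR at both ends and the middle, and a restriction digest.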